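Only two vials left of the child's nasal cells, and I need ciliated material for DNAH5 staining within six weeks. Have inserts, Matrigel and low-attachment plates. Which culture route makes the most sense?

I'd use the inserts for air-liquid interface culture, as it is the best established route for diagnostic ciliary staining. Six weeks is tight but feasible, so thaw one vial now and keep the other frozen.

- Expand on collagen in a T25 for 7 to 10 days, using airway expansion medium with 5 to 10 µM Y-27632. Refreeze any surplus.
- Seed three or four coated 6.5 mm inserts at about 100,000 cells each. Airlift into differentiation medium at confluence, aiming for day 14.
- Check for cilia from two weeks after airlift. If they are sparse, add 10 µM DAPT basally to spare inserts to encourage ciliation.
- Around day 38, scrape cells from one insert, air-dry them on slides and stain, leaving the others for a repeat.

With spare cells, aggregate some in the low-attachment plates in differentiation medium. These can form outward-facing cilia in two to three weeks, and become the better route if you have too few cells to cover inserts. I'd skip Matrigel because inward-facing cilia add recovery and processing work. If growth is poor by day 7, check the medium before thawing the last vial.

Co-stain for acetylated tubulin alongside a healthy control, and score only well-ciliated cells. Don't judge ciliation by movement, because DNAH5-deficient cilia may be completely immotile.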